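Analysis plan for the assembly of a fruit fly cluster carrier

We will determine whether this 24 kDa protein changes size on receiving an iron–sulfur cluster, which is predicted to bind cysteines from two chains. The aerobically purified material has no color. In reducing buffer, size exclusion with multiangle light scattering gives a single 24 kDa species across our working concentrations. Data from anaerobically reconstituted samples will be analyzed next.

Stray metal confounds such comparisons when it links cysteines across subunits and makes cluster-free protein appear dimeric. Our starting material already has the mass of one chain, so there is no such link to break. We will take monomer as the baseline without adding a chelation arm.

We will compare starting and reconstituted samples at matched concentrations, calculate each peak's mass, and follow absorbance at 280 and 400 nm. A new 48 kDa species carrying color, iron and acid-labile sulfide will be interpreted as dimerization upon cluster binding.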